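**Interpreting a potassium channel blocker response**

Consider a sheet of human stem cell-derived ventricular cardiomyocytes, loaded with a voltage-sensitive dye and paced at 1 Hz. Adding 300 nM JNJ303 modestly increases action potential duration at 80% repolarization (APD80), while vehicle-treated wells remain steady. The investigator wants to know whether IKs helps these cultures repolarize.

A blocker can mislead when it is carried into a species whose channel resists it. In zebrafish, JNJ303 barely inhibits the IKs channel, so the prolongation it causes is probably off-target. These cells, however, are human, and JNJ303 blocks human Kv7.1/KCNE1 at the submicromolar concentration used.

The ordinary interpretation therefore applies. For each well, calculate 100 × (treated APD80 − baseline APD80)/baseline APD80, and subtract the mean vehicle change. Report the difference, with its confidence interval, as pharmacological evidence that IKs contributes under these conditions.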